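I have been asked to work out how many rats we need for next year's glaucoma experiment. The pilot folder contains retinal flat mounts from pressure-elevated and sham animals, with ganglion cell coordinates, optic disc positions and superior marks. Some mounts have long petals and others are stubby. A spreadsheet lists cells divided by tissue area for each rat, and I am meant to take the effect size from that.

My sample size depends on the group difference and its scatter, and dissection could distort both. Stubby petals probably lack the cell-poor periphery, so those retinas look too dense even with flawless counting. If they are mostly glaucomatous, I would underestimate the damage and order too many rats.

I will orient the maps, close the relief cuts digitally, superimpose the discs, and keep only locations present in every retina. Each rat's count there, divided by that shared area, gives the densities whose means and standard deviations belong in my power calculation.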